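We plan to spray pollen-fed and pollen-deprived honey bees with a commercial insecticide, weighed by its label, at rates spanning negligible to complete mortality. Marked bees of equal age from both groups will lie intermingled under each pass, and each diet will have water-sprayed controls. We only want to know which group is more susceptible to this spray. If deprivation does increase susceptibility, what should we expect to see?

One might fear that poor diet alone will kill bees, but your controls for each diet let you allow for that. You are also taking a purchased material's strength on trust, and any discrepancy there scales every dose alike. Pesticide packs can be off by a quarter or more, which distorts toxicity quoted per gram of active ingredient.

Yours may well be off too. To mislead you, however, the error would have to differ between the groups or enter an absolute figure that you report. Both groups share each pass, and you want only their order, so it would move both curves together.

Expect the deprived bees' control-corrected mortality curve to lie at lower rates, by an amount that only the experiment can tell you. Weigh by the label as planned, and compare the two curves.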